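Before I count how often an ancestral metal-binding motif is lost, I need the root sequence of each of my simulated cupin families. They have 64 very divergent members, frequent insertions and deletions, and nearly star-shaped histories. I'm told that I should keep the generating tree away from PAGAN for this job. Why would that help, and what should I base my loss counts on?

The reason is unsettled, but the effect is clear. In simulations like yours, the true guide tree worsens near-root ancestors with PAGAN and Clustal Omega, while improving nearly all others. Errors in the reconstruction's tree, branch lengths or substitution model don't explain it, since it persists when all three are correct. A wrong root motif would distort your counts, so withhold the tree from those two aligners for that node. PRANK improves with the tree and should get it. MAFFT L-INS-i and E-INS-i do best at this depth, so align your single-domain cupins with L-INS-i, reconstruct on the generating tree and count losses from that root.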